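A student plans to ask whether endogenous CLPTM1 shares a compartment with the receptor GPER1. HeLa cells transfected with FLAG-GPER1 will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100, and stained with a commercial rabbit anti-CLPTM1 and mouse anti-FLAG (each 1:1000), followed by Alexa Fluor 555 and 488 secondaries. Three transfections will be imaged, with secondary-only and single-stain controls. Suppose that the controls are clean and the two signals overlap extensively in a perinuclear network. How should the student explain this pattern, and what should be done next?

A perinuclear network suggests the endoplasmic reticulum (ER), a plausible location for both membrane proteins. Clean controls make bleed-through and nonspecific secondary binding unlikely, but they do not establish that the rabbit antibody recognizes CLPTM1. Off-target staining would have to supply most of the signal to change the reading. That is possible with an unvalidated antibody, although the pattern fits the expected ER location of CLPTM1.

Overexpression matters more. Newly made receptors pass through the ER and often accumulate there after transient transfection, so FLAG-GPER1 could overlap extensively with almost any ER membrane protein. Native GPER1 can also reside there, but these images cannot establish how much does. Nor can light microscopy distinguish binding from occupancy of the same tubules.

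The likeliest explanation is that endogenous CLPTM1 and transfected GPER1 share the ER, with no implication yet of an interaction. The next step is confocal co-staining with an ER marker such as calnexin, using a Golgi marker for contrast and examining weakly expressing cells. CLPTM1 knockdown or knockout should confirm antibody specificity. Any later claim of association needs an assay such as co-immunoprecipitation, with an unrelated ER membrane protein as a negative control.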